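A vision researcher would naturally assume that whoever benefits most when a distractor appears in its usual place has learned best to ignore it. But easily distracted people have more distraction to remove, so they score higher without being better learners.

Likewise, a protein interaction predictor can top a ranking by guessing that proteins bind themselves. Such pairs are true far more often than others, so it looks accurate while finding hardly any new partners. Both scores reward something besides the ability being judged.

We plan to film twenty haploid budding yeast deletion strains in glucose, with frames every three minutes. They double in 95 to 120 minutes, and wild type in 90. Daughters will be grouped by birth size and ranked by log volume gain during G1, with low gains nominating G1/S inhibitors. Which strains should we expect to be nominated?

These strains also differ in a second quantity that feeds their score. Wherever that happens, a ranking partly sorts by the second quantity. Growth rate enters here as distractibility and self-pairs did above, since log gain equals specific growth rate times G1 duration.

Slow cells might conceivably wait longer to compensate, but wild-type daughters of equal birth size spend about equally long in G1 at doubling times of 86–124 minutes. Expect the slowest strains to crowd the list. At 120 minutes, normal timing gives a quarter less gain, enough to mimic a lost inhibitor or conceal a delay. Score G1 minutes instead:

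1. Time at least 100 daughters per strain, all born 100 minutes or more before filming ends.
2. Divide the overlap between the central 80% of mutant and wild-type birth sizes into ten equal-width bins.
3. Subtract the wild-type median duration from the mutant median in each bin, and average.
4. Nominate strains whose shortening exceeds the scatter among wild-type replicates, and confirm with 300 daughters.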